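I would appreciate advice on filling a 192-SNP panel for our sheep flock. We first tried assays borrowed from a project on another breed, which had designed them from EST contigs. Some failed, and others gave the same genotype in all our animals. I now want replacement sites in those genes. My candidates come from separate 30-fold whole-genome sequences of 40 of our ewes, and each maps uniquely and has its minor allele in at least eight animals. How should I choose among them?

Most people would start by taking the best-scoring design in each gene, and that is right for your panel.

An invariant result counts against neighbouring candidates when they were all predicted from one transcript alignment, because they may share erroneous reads or a rare haplotype. Your replacements come from independent, deep genomic data, with each allele seen in several of your own ewes. The borrowed assays cast no doubt on them, so genes that looked invariant can compete equally with genes whose assays failed.

Extract the genomic flanks, mark nearby variants, and submit the sites for scoring. Keep away from the oligo positions that failed before. Choose the highest-scoring site in each gene, then fill the 192 places by score, using spacing and allele frequency to settle ties.

Nearly every working assay should be polymorphic, so expect roughly 192 multiplied by your platform's usual success rate. Put several sequenced ewes on the first plate, and confirm that their calls match before typing the whole flock.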